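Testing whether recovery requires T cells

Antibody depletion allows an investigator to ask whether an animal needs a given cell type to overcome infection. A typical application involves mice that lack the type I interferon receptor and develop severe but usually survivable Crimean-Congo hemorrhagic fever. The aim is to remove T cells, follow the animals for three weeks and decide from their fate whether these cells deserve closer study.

Remove each subset separately as well as together. With one isolate at least, most of these mice die without CD4 cells or without CD8 cells, but survival improves when both are absent. Testing only the combination can therefore conceal the importance of each. Not every laboratory or model gives this result, so check the order in your own.

Match isotype, anti-CD4, anti-CD8 and combined groups for sex, cohort and total antibody. Inject 200 µg of depleting antibody intraperitoneally on days −2, +3, +10 and +17 from infection, and confirm selective loss in liver on day 8. Alongside survival, collect daily weights and survivors' tissue viral RNA near day 21. These expose the slower recovery and poorer clearance of doubly depleted mice.

When a single depletion is deadlier than the combination, confirm it in another cohort and compare each subset with isotype. When it is not, inspect the single groups for dominance or compensation. Continue studying T cells unless the confidence intervals for survival, weight and late clearance all exclude an effect worth pursuing.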